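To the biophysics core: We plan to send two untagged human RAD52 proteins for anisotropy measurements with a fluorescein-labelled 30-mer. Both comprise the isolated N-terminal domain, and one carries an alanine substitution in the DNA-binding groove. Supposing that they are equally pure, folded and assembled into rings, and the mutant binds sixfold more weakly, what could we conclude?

Reply: Comparing variants of an oligomer can mislead when each sample is a blend of assemblies, because a different blend can pass for a different affinity. Full-length RAD52 can contain open rings and weaker-binding closed ones, which C-terminal deletions can enrich. Labs differ on this, so such preparations should be checked by cation exchange and electron microscopy, and compared form for form.

That problem requires two forms, however, and the isolated N-terminal domain gives only closed rings. Your samples already match. You could conclude that the residue contributes to ssDNA binding by this domain. Send them as planned, and we will run ordinary replicate titrations with the probe well below Kd.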